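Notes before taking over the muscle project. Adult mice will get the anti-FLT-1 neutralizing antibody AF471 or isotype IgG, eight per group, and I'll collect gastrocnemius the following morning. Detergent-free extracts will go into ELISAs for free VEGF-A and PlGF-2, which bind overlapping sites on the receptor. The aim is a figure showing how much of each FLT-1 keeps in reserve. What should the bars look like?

Each bar is supposed to stand for a reserve, but it really stands for a withdrawal. How much I withdraw depends both on what is there and on what proportion my reagent can get out. If that proportion is near zero for something, its bar stays level whatever the reserve.

Reasoning alone won't tell me which ligand that might be. What's known is that this antibody takes mouse VEGF-A off receptor-Fc on a plate while PlGF-2 shows no sign of leaving. There is no explanation yet, and no assurance that muscle does the same. My tentative forecast is higher VEGF-A and level PlGF-2, and readers would take that to mean no PlGF-2 is stored, possibly quite wrongly.

The shared site is no comfort, then: one ligand can be released by a neutralizing antibody while its neighbour stays put. Before dosing any mice, I'll preload FLT-1 wells with each ligand, 2 ng/ml for two hours at room temperature. Ligand must go first, or I'm only testing prevention. I'll keep it at that concentration through six hours with isotype or AF471, bracketing the expected muscle exposure, then wash and measure retention. If PlGF-2 holds on, I'll label a level bar inconclusive and measure its complexes. If VEGF-A comes off and rises in muscle, I'll claim support for sequestration, without putting a size on the reserve.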